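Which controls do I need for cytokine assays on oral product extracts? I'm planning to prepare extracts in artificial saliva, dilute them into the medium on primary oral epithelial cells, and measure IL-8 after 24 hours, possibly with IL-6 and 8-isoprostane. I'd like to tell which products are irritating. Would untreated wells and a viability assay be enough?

No, you need to measure what the saliva does by itself. On primary oral epithelial monolayers in EpiLife, 5–20% v/v protein-free DIN 53160-1 saliva causes a concentration-dependent IL-8 increase of up to about 15-fold while MTT remains normal. The reason is unexplained, but the background can imitate or hide a product effect.

1. **Use 3D tissue if feasible.** EpiOral has no consistent IL-8 increase over apical buffer with either protein-free or complete saliva. Begin with ORL-200 and protein-free saliva, which has fewer vehicle effects. Both recipes reduce IL-6 in full-thickness ORL-300-FT, and undiluted complete saliva adds half or more to 8-isoprostane in both tissues.

2. **Run a saliva-only series for every endpoint.** On tissues, apply 20–100% apically and include buffer and air-exposed controls. On monolayers, compare 5, 10, 15 and 20% with medium alone.

3. **Show that the system can respond.** Test a known IL-8 inducer in the presence and absence of saliva. An unchanged blank passes only if the inducer still works in saliva.

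4. **If you must keep monolayers and the blank responds, try less saliva or extraction in culture medium.** Both are unproven, and even levels below 5% may be active, so remeasure. Switching to complete saliva, with mucin and enzymes, won't solve it, since that raises IL-8 and lowers IL-6 in these monolayers.

5. **Analyze any extract that you strengthen to compensate.** With snus, expect to miss about a third of the nicotine at 30% w/v loading, compared with about a sixth at 10%.

6. **Pick recipe, percentage and model as a set.** Take the combination with the smallest blank responses across your endpoints that still delivers the dose you need.

7. **Keep total saliva identical across doses.** For a 10% total, you could use 2.5, 5 and 10% extract with 7.5, 5 and 0% blank saliva, respectively. Compare each with the 10% blank, and report how far that blank differs from medium or buffer.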